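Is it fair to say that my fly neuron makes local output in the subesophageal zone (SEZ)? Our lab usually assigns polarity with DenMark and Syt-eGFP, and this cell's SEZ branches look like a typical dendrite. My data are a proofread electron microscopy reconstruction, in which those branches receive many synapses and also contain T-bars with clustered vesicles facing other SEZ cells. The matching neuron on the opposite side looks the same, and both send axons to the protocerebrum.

Yes, call the arbor mixed. Caution is warranted when SEZ output is inferred from the UAS-DenMark, UAS-Syt-eGFP reporter, which limited evidence suggests can stain that region green regardless of the driver. Such puncta need comparison with reporter flies lacking Gal4. Your evidence comes from electron microscopy, so no reporter contributed to it. T-bars with vesicles inside proofread branches are direct anatomical evidence of presynaptic sites. Count the inputs and outputs on each arbor, identify the postsynaptic partners, and report local SEZ output with a representative micrograph.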